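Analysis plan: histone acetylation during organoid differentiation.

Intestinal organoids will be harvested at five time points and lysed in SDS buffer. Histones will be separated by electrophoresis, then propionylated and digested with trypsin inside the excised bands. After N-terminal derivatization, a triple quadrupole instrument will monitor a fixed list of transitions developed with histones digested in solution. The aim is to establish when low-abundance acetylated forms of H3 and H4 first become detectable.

Derivatization will use 3 µl of freshly made 5% (v/v) phenyl isocyanate (PIC) in acetonitrile for every 10 µl of peptides, with 90 minutes at 37 °C. Peptides will first be extracted without formic acid and buffered to pH 8.5. PIC will be dispensed in a fume hood.

We will not carry over the in-solution conditions of 1% stock and 60 minutes, because they label gel extracts incompletely. A targeted assay records only the listed forms, so a poorly labeled peptide could simply look scarce. Prolonging incubation without raising the concentration cannot be presumed sufficient.

Before the time course, surplus organoids will pass through the same gel workflow, with transitions added for the unlabeled forms of several abundant peptides. We will calculate labeled area ÷ (labeled area + unlabeled area), treating this as a comparative index because ionization differs between forms. This check is needed because support for the recipe is limited to one laboratory. Substantial unlabeled signal will prompt checks of pH and reagent freshness, followed by separate adjustments of concentration and time.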